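A microscopist would naturally assume that if the dyes survive storage, the image will too. Yet stained mouse cochleae kept in dibenzyl ether beyond a week or two acquire a far-red glow in one pigmented tissue, which mimics labelling. The mechanism is unknown. Controls lacking primary antibody need the same storage to reveal it.

The general point is that treatment can alter a specimen's own emission. A background measured before that treatment, or without it, may then be the wrong one.

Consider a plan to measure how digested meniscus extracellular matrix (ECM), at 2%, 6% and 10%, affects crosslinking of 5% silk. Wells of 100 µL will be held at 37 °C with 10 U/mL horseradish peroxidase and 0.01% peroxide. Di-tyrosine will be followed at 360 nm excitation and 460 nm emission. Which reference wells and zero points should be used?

Here the glowing tissue is ECM, and the treatment is the crosslinking reaction. The resemblance extends to neither mechanism nor direction: ECM loses fluorescence for about ten minutes, and loses more as peroxide increases. Subtracting a pre-peroxide reading or a no-peroxide control leaves that loss in the data, so ECM-rich blends may look less crosslinked than they are.

Cochleae can be imaged before their background changes, but this dip coincides with the reaction and has to be measured. Set up silk alone and ECM alone at all three concentrations, with both reagents. Read before peroxide, immediately afterwards and at least every five minutes. Find each concentration's minimum, zero its ECM wells there, and report the drop separately. Zero silk and blends at the start. Finally, plot each blend beside its summed components, treating additivity as something to be tested.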